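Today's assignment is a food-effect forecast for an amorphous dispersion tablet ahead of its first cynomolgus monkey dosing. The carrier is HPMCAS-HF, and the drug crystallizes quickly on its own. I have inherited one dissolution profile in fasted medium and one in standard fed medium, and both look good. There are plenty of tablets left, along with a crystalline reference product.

First I must rerun FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, covering the fed monkey's reported intestinal range. The usual 5.8 could flatter a polymer that hardly dissolves just below it. I'll include the reference, divide dissolved concentrations by each medium's crystalline solubility, and look for crystals in whatever remains. Ratios stuck around 1 or below at 5.0–5.5, with crystallized residue and a steady reference, would make me warn of diminished, greatly delayed exposure. Precedent is sparse, so I'll request a fed/fasted crossover to check.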